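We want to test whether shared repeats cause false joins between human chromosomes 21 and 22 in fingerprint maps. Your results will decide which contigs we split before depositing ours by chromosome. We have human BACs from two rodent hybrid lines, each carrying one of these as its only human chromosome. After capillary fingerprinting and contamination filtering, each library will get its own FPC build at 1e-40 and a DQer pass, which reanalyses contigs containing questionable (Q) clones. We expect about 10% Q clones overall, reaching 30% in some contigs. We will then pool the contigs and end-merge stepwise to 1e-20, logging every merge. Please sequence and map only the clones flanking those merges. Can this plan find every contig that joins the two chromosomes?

A contig joining chromosomes 21 and 22 must contain clones from both, so the problem reduces to finding every step at which such clones can meet.

Each hybrid line carries only one human chromosome. Even a chimeric BAC formed during cloning therefore cannot combine 21 with 22. The hybrids also contribute rodent DNA, but any that escaped filtering would produce a rodent contig or a rodent-human error. It could link the two human chromosomes only after pooling, through a logged merge.

The initial FPC builds can make false overlaps from repeats, even at 1e-40, and Q fractions reaching 30% would suggest that some contigs are misassembled, although results differ between labs on how well Q fraction predicts this. However, each build sees only one library. A repeat shared by 21 and 22 cannot attract a clone that is absent from the build, so these errors remain within a chromosome.

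The DQer does more than flag clones, since it reassembles the affected contigs at greater stringency and can split and reorder them. Those changes would not appear in the merge log, but they too occur before pooling. Neither the DQer nor any Q clones that it leaves behind can create a join between the chromosomes at that stage.

End-merging is thus the first opportunity for the two chromosomes to meet. Relaxing the cutoff to 1e-20 may well admit overlaps caused by shared repeats, but every merge is logged. Because every starting contig belongs to one library, any mixed contig must contain at least one logged junction between a chromosome 21 contig and a chromosome 22 contig. This remains true after any number of successive merges.

The last concern is whether the flanking clones can be assigned correctly. The short arms and pericentromeric regions of these chromosomes are similar enough that some sequences may map ambiguously. Each clone's source library already identifies its chromosome, however, so a junction between libraries is recognisable regardless. The sequence then serves to show whether shared repeats explain it. Sequencing interior clones could uncover errors within a chromosome, but would reveal no additional joins between the two.

The plan can therefore find every contig that joins chromosomes 21 and 22, and sequencing only the clones flanking the logged merges should proceed as proposed.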